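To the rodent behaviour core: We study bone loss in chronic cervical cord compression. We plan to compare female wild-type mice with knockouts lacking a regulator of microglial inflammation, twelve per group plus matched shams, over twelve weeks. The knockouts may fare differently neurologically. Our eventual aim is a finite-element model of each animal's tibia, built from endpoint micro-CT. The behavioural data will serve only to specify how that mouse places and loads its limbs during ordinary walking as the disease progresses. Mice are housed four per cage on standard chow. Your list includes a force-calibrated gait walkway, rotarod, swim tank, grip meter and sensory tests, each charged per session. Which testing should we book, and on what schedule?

The behavioural data have one job, which is to supply walking loads for each animal's tibial model. That calls for foot placement, stance time and ground reaction force for each limb. A 20 to 25 gram mouse weighs about 0.2 newtons, so hindlimb peaks should be around 0.1 newtons, and a meaningful change might be 0.01 to 0.02. A walkway calibrated for mice should resolve that by averaging strides.

The knockouts may differ neurologically, which makes a broader battery tempting. However, any weakness, spasticity or numbness that changes walking loads will appear in the walking measurements. Rotarod and swimming measure different tasks, while grip and sensory scores cannot be converted into tibial forces. Those tests would help explain a deficit, which is outside the stated purpose.

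Timing depends on how quickly gait and bone change. Chronic compression should alter gait over weeks, and mouse bone responds appreciably to altered loading within two to three weeks. Endpoint testing alone would miss the history that shaped the bone, and monthly testing could misplace onset by a whole response period. Weekly testing would nearly double the cost of fortnightly sessions for detail that bone largely averages out.

The testing itself adds perhaps a few hundred steps to the thousands taken daily, so it should not train the skeleton. Group housing and standard chow are shared across groups and need no extra tests. Speed is a more serious influence, since slower walking changes both force and stance time. Muscle forces also exceed ground forces severalfold, so the model will need estimates of them, which none of the other listed tests provides.

I would book only the force-calibrated walkway for all animals, including shams, with habituation followed by a preoperative baseline and sessions at weeks two, four, six, eight, ten and twelve, the last just before collection. Gather about five uninterrupted, self-paced crossings per session, recording speed and body weight alongside the forces. I am very confident about the instrument and reasonably confident about the fortnightly spacing.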